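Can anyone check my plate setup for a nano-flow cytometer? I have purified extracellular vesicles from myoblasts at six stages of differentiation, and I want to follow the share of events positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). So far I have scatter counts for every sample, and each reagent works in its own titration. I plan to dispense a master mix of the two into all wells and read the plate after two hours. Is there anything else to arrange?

Dispense MitoLite first, add ConA in a later round, and check both channels against single-stained wells. A master mix can leave almost no detectable MitoLite, even though the reagents have different targets and each works alone. Every stage could then appear to lack double positives.

This interference is known from nanoparticle tracking and has not been confirmed by another technique. Your wells would contain the same mixture, however, so test it on one preparation before committing the series.

1. Confirm that your titrated doses are not saturating and produce no particles in dye-only wells.
2. Lay out replicate wells with no dye, each dye alone, the master mix, and staggered additions. Keep volumes, doses and each dye's contact time as similar as you can.
3. Start each staggered well with 10 µL of vesicles in PBS, at about 1 × 10¹⁰ particles/mL, plus 1 µL of MitoLite working solution.
4. Keep the sealed plate dark at room temperature for about an hour. That interval has not been optimized.
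5. Add 1 µL of ConA working solution with no wash, and wait until about two hours have passed overall.
6. Bring each sample to 1 mL with PBS, adjusting for your cytometer's counting range, and acquire scatter and both colors.

For each color, calculate positive fraction = fluorescent concentration / scatter concentration, then retention = dual-stain fraction / single-stain fraction. Staggering may still cost up to about a third of the MitoLite positives. When the shortfall is larger than the spread between replicates, try a longer head start or less ConA.

Look for aggregation by comparing scatter sizes and counts with the undyed wells. Confirm that 0.5% NP-40, applied for 30 minutes before dilution, eliminates double positives, although ConA events may survive. Finally, plot double positives relative to each color separately, as those totals can differ severalfold.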